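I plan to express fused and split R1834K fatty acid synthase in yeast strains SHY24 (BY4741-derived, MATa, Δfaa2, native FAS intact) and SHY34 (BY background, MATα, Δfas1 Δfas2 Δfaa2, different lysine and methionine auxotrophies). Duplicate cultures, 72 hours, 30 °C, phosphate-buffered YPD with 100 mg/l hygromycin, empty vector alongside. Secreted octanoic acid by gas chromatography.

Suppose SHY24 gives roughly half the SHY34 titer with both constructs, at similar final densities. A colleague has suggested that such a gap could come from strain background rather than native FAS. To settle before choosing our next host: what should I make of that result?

Your colleague is right that the strains differ at more than the FAS loci, but those differences would have to halve production without changing final density. Both are BY strains lacking FAA2, YPD supplies lysine and methionine, and mating type has no obvious strong connection to octanoate synthesis. Small effects are plausible, but a twofold effect is unlikely.

Native FAS offers a much more direct explanation. It competes for acetyl-CoA, malonyl-CoA and NADPH, and its subunits may assemble with the mutant ones, giving complexes that extend short chains further. In SHY34, all cytosolic fatty acid synthesis must pass through the mutant enzyme. Substrate competition would affect both constructs, as in your result.

Of the medium components, hygromycin deserves a thought because salts can weaken its action and 100 mg/l is a modest dose. SHY34 needs its FAS plasmid to grow regardless, whereas SHY24 depends on the drug to retain it. However, halving the producing population over roughly eight generations would require about 8% loss per generation with essentially no selection. Ordinary plasmid loss is usually a few percent, and partial selection would reduce it further. This could contribute, but probably would not explain the gap, and plating final cultures with and without hygromycin would check it cheaply. The buffer otherwise helps both strains by keeping octanoate mostly ionised, which limits toxicity and evaporation.

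I would read the result as most likely showing that native FAS reduces octanoic acid output, and choose SHY34 as the next host. That choice holds even if background contributes a little. If you later need to prove the cause, restore FAS1 and FAS2 in SHY34. Expect its empty-vector control to grow poorly or not at all without added long-chain fatty acids.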